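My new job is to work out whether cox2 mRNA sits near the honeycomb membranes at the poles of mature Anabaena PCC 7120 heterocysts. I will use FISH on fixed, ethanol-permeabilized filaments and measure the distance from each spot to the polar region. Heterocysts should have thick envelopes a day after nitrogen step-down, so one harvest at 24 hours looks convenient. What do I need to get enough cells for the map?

I need cells that both look mature and label, and 24 hours will give me no spots to measure. Under this preparation, heterocyst cox2 signal runs to about 20 hours, drops out at 24 and comes back at 48, mature-looking cells included. Whether or not the envelope is what interrupts it, the useful harvest is the late one. Retreating to early samples would leave me mapping developing cells.

I'll fix portions of one culture at 16, 24 and 48 hours. Each gets 70% ethanol for an hour at room temperature, 3–5 hours at 4°C and another hour at room temperature. Alongside cox2, I'll run a ribosomal RNA probe and an unprobed control. If only vegetative cells take the ribosomal probe, I can't interpret that sample's heterocysts, and any claim of lost expression would need RT-qPCR.

I should select cells by weak chlorophyll fluorescence and a thick brightfield envelope before opening the FISH channel, without demoting the positives to proheterocysts afterward. I'll build the distance map from the 48-hour cells that meet both criteria.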